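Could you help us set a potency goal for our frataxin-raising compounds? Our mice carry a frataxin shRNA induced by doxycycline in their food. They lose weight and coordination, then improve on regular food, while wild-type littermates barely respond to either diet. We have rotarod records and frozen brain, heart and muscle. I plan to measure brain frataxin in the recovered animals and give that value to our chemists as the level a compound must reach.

That value could set the bar too low. Changing the food releases the knockdown, but it also removes an inhibitor of mitochondrial translation that deficient mice may tolerate poorly. Your littermates lack that vulnerability, so even a strong genotype × withdrawal interaction cannot credit the recovery to frataxin. Base the goal on what frataxin achieves while doxycycline continues.

1. Recode the frataxin cDNA so that the shRNA misses it, and package it in an AAV that reaches the affected neurons.
2. Pilot several doses, aiming for near-normal expression. Watch the heart, because an intravenous dose sufficient for the brain can push cardiac levels to roughly twenty times normal and be lethal.
3. When deficits appear, randomize knockdown mice, balanced for performance, to this vector or an empty one. Leave both groups on the same medicated food. This is the comparison your goal depends on.
4. Include a withdrawal arm, medicated mice without knockdown, uninduced transgenics, and healthy mice given the vector to reveal toxicity.
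5. Track weight and rotarod for about twelve weeks. Assay frataxin in nervous tissue, heart and muscle at baseline, in early recovery and at the end, together with a downstream marker and neuron counts.

If the vector helps, the tissue levels it reached give your chemists a defensible starting point. If only withdrawal helps, particularly before frataxin rises, doxycycline probably contributes to the illness. Exclude poor delivery, overexpression toxicity and earlier neuron loss before drawing conclusions from a failed rescue.

The evidence for this drug effect is limited, and laboratories disagree. A small frataxin gain might really be enough. Check in your own colony by giving doxycycline to mice made deficient another way.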